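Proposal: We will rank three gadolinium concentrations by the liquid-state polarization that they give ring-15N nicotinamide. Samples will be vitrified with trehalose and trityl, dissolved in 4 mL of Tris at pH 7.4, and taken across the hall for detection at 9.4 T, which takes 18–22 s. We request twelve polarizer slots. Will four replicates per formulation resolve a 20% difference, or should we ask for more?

Review: The replicate count depends on what happens in the hall. Whenever a decaying signal passes through conditions where its lifetime is unmeasured, both its size and its scatter are unknown. If that lifetime is much shorter than the journey, little arrives, and small timing differences dominate the remainder.

That is a real possibility here. In neutral solution the ring nitrogen's low-field T1 is indirectly estimated at 2.5 s, with proton exchange the suspected cause. Less than a thousandth would survive, and the four-second spread alone would change that remnant fivefold. Extra replicates would merely rank noise and walking speed.

Please revise the solvent before sizing the experiment. Ordinary water at pH 12–13 can deliver this label without a protective additive or a transfer magnet. Use 40 mM Tris, 0.2 g/L EDTA and approximately 0.15 M NaOH, adjusted to pH 13, and measure every dissolved sample's pH. The pKa of 3.35 is a poor guide, as the lifetime still rises between pH 9 and 13. Don't budget for D2O, which leaves the neutral loss uncured and can depress T1 and polarization in alkali.

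Because laboratories disagree about this effect, begin with a neutral and alkaline pair at a fixed transfer time. Then repeat the better condition and calculate the replicate number from its scatter. For alkaline samples, include nicotinate, about 1.8 ppm upfield, in the thermal reference integral, or continuing hydrolysis will inflate the calculated polarization.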